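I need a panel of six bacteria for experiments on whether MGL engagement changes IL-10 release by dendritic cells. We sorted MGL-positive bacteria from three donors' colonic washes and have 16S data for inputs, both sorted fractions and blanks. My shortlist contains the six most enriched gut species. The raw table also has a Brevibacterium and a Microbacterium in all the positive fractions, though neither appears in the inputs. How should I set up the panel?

Settle which organisms bind before you spend any dendritic cells, and include those last two as candidates. Your shortlist could only contain species measurable before sorting, so it misses rare cells that MGL pulled into view. Their association with skin or the environment does not disqualify them. Your experiment needs an MGL ligand, which even an accidental visitor can supply.

1. Retain the enrichment ranking for well-measured species. Record the two others without scores, as they have no usable denominator.
2. Demote either one if it is comparably abundant in blanks or cell-matched negative fractions.
3. Grow candidates from both groups, covering each species that a sequence variant matches.
4. Stain at your sorting concentration and across a titration, including unstained and antibody-only tubes. Require the signal to fall with 100 mM GalNAc and with 10 mM EGTA.
5. Fill the panel with confirmed binders, whichever group supplied them. Keep their growth conditions unchanged for the IL-10 work, because surface glycans can shift.

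If either extra organism makes the panel, avoid presenting its effect as that of a colonic resident until you have independent evidence from the original washes.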